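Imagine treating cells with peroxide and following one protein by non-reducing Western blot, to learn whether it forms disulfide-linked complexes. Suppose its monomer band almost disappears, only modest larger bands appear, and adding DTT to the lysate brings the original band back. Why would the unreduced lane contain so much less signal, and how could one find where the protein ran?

Band intensity depends both on how much protein reaches a position and on how well it is detected there. A weak band alone cannot distinguish the two. For MITF in peroxide-treated human melanocytes, the monomer band can nearly vanish even though most protein detected after reducing the separated lane ran around monomer size.

The reason is unsettled. A small reversible modification might conceal monomer from the antibody, or large complexes might enter or exit the gel poorly, leaving residual monomer to dominate.

The method follows from what each operation does. Reduction restores signal but erases size differences, whereas electrophoresis records size as position. Electrophoresis must therefore come first.

Run thiol-blocked, unreduced lysate, excise the lane and bathe it in 500 mM DTT at 65 °C for 15 minutes. Run it at right angles into a reducing gel and blot. Monomer migrates alike both times and lies on a diagonal. Subunits released from complexes migrate faster the second time and fall below it.

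Protein that never reaches the membrane makes no spot, so leave out fractions of the total and use the pattern to identify species.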